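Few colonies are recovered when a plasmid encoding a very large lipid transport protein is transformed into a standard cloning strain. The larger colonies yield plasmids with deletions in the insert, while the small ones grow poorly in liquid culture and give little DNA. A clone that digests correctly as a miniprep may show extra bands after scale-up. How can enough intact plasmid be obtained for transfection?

The insert is most likely toxic through leaky expression, so cells carrying deletions outgrow the rest, and every extra generation makes it worse. Recombination between repeats may contribute. I would retransform verified DNA into NEB Stable or Stbl3 and do the recovery, plating and all cultures at 30 °C, or 25 °C if necessary. Electroporation helps if colonies remain scarce.

Allow up to two days for colonies at 30 °C and pick six to ten small ones. Use fresh antibiotic, with carbenicillin at 100 µg/mL in place of ampicillin where applicable. Screen by digest and make glycerol stocks from those same young cultures. Inoculate the large culture from a fresh colony or a starter that has not saturated, and harvest in late log phase, at an OD600 of about 1 in LB.

Make up for the low yield with volume. Grow several independent 250 to 500 mL cultures, use the kit's low-copy protocol with extra lysis buffer, and digest a miniprep from each flask before pooling. Mix gently and elute silica columns with warm buffer. Pooled, verified, low-endotoxin minipreps are also a good option, since a six-well transfection needs only about 2 µg per well.

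If deletions persist, lower the copy number with a strain such as CopyCutter EPI400, or move the insert into a low-copy backbone. Sequencing a few deleted clones guides the next step. Breakpoints within repeats suggest recombination, which recoding can fix. Varied deletions or insertion elements that disrupt the reading frame suggest toxicity, which can be tackled with an upstream bacterial terminator or a synthetic intron early in the toxic region. A codon-optimised gene is the fallback for both.

Check every final preparation by digest and whole-plasmid sequencing, including the read-length distribution, because a correct consensus can hide a deleted subpopulation.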